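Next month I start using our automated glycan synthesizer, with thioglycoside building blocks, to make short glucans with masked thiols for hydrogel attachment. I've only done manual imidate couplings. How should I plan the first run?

Make the first run a disaccharide without the thiol, using a proven glucose building block and the instrument's standard cycle. For beta linkages, choose a 2-O-benzoyl donor with temporary Fmoc protection.

Typical settings are 12.5 to 25 µmol of photocleavable linker resin and 5 to 8 equivalents of donor with NIS and triflic acid, for 5 minutes at -20 °C, then 20 minutes at 0 °C. Thioglycosides need stoichiometric activator, unlike your imidates, so prepare it fresh and keep it cold and dark. Dry the donors overnight and allow extra solution for priming.

Follow Fmoc release, then confirm by cleaving a few beads for HPLC and MS. Double couple if deletions appear.

Add the masked thiol afterwards through an amino linker, since piperidine cleaves thioacetates and NIS/triflic acid probably attacks them too, which can spoil the coupling. In solution you can activate the donor before adding such an acceptor, but the standard cycle exposes the resin to excess activator.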